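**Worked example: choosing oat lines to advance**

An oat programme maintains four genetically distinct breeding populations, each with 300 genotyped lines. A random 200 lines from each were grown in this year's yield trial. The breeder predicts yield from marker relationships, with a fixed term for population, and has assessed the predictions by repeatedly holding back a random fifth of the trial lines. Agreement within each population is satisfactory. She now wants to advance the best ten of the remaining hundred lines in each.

Fixed structure terms become a concern when genomic BLUP must rank a population that contributes no phenotypes to training. A population factor then tends to reduce accuracy, fixed principal components occasionally reduce it sharply, and random cross-validation misses the loss. Although reports vary, that situation calls for an intercept-only default, checked by omitting whole populations.

Here, every candidate has 200 phenotyped members of its own population in training. Each population's mean is estimated directly, and nothing is being extrapolated to unfamiliar ancestry. Because the trial lines were drawn at random, holding back random lines also closely imitates the real task.

The breeder should therefore proceed with her model, y = population + u + e, where the covariance of u is proportional to the genomic relationship matrix. She refits it to all 800 design-adjusted yields, predicts u for the untested lines, and advances the top ten per population. Dropping the population term should make very little difference, as she can confirm with her existing folds. Her within-population correlations are a reasonable guide to the accuracy she can expect.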